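You might think that adding broth to diatom growth plates improves gene transfer merely by supplying more diatoms. Yet equal numbers, mated identically with donor bacteria, still give more colonies if grown with broth, possibly because their physiology has changed.

Similarly, heart fibroblasts grown sparsely release less calcium than densely grown ones given the same hormone dose, for unknown reasons. In both cases, matching the test leaves the cells' pasts unmatched.

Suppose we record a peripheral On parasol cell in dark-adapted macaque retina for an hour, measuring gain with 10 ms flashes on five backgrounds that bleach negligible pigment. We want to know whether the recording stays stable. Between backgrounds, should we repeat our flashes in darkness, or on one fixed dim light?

Each return to darkness is a matched test with an unmatched past, and tissue can retain a state after its cause has gone. Here the earlier backgrounds stand in for broth or crowding. The direction we must learn from the retina itself: a nonlinearity suppresses weak responses in darkness, holding gain slightly below maximum, and appears weaker after exposure. Later dark gain can therefore read high, making a stable cell look unstable.

Choose the dim light, since dark gain depends on light history even without appreciable bleaching. Collect all dark responses first, at several flash strengths. Then immediately measure gain near 0.05 isomerizations per rod per second, where weak responses are linear, and repeat that block with unchanged flashes after each background.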